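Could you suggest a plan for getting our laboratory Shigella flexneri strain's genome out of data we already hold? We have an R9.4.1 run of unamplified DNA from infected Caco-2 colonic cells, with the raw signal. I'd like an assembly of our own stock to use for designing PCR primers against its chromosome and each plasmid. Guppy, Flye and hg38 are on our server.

A quick assembly of everything that misses hg38 would have you designing primers against false plasmids made of human repeats. It would also tangle your chromosome with the largest plasmid. Choose reads by their Dam methylation, which Shigella has and human cells lack.

1. Repeat the basecalling with Guppy's all-context modification model, preserving the tags.
2. Set aside reads that align to hg38.
3. From the rest, retain those with 6-methyladenine at one or more Dam recognition sites in their own sequence, even if only about a tenth qualify.
4. Run Flye on these.

You will recover the chromosome and genuine plasmids. The chromosome may be in a few pieces of uncertain orientation, so keep each primer pair within one contig.

You may wonder why the tangle goes away. Losing residual human reads could explain it, but so could a preference for longer, cleaner reads, which a length and quality filter might match. Your plan is the same under either explanation: design the primers from the Dam-selected assembly.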